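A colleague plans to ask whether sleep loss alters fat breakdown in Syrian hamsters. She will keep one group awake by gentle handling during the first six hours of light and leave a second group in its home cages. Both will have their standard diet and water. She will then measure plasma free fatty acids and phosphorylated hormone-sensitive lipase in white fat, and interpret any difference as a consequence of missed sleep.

Before collecting any fat, pilot the procedure and measure what the hamsters eat and weigh. Do so in both groups four days before deprivation, on its eve and on the day. Record consumption across the six hours, accounting for spilled, hoarded and pouched food, and take body weight at the end. Judge each animal against its own baseline mean and against the undisturbed group.

Fat breakdown follows nutritional state, which equal access to food may not equalize. Mice on this schedule can come out about 5% under their normal weight while eating hardly any more. This is known from young, individually caged C57BL/6J males at 23 °C in a single lab. Findings are mixed across labs, and consumption can also more than double. In hamsters, both outcomes are things to look for.

Let the pilot determine the design:

- Where both measures are unchanged, free feeding can stay.
- Where consumption climbs, allow the handled hamsters only what controls eat, or clear all food, hoards included, from both groups for the full session. Water stays. Then repeat the weight comparison, because neither a large meal nor an equal one rules out a deficit.
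- Where weight declines, use fed and fasted undisturbed groups. Begin with a fast covering the same six hours, and move its start until the loss equals that of the handled animals. Verify by recording that the hungry hamsters sleep. Another option is an additional handled group with supplemental food, paired with sleepers on that diet, to see whether weight is maintained. Both options are reasonable attempts whose ability to isolate sleep loss is unestablished.

Sample every animal as the session closes, ahead of rebound feeding. If fasting mimics the lipase response, treat it as possibly metabolic. If it doesn't, or the response persists at maintained weight, missed sleep becomes more plausible, alongside the stress of handling.

My recommendation is to approve the pilot now and fix the main groups once it is done.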